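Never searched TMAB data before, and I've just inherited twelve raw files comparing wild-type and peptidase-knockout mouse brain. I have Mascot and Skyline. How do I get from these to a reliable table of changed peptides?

Identify peptides in Mascot, then quantify their MS1 peak sets in Skyline. First get the sample sheet, because you need to know which tag was which mouse and whether labels were swapped.

- Convert to MGF and search mouse Swiss-Prot with decoys, no enzyme and instrument-appropriate tolerances.
- Select the matching TMAB forms, listed as GIST-Quat, as variable modifications on lysine and N-termini, searching each separately. Allow methionine oxidation, N-terminal acetylation and C-terminal amidation. A fifth channel may need a custom definition. In a second pass, allow Tyr/His iodination (+125.897 and +251.793 Da) and Cys cyanylation (+24.995 Da), which TMAB impurities can cause.
- Filter to 1% FDR and inspect important spectra. Trimethylamine loss (59 Da for the light tag) is normal.
- Exclude all Cys, Tyr and His peptides from quantification, even unmodified forms, since side reactions can deplete them unequally between tags. Report them as untested unless identical aliquots labeled with those reagents show equal channels and negligible side products.
- Build a Skyline library with one isotope label type per channel. Check integration, predicted precursor m/z (the tag carries its own charge) and isotope overlap between channels 3 Da apart.
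- Calculate log2 knockout/wild-type ratios within runs, and combine charge states and technical repeats. Normalize to peptides unlikely to be substrates, then test biological replicates in limma with Benjamini-Hochberg correction.

Report each peptide's precursor protein, fold change, replicate count and adjusted p-value. List peptides seen in only one genotype separately, since they may be your best substrates or products.

Take one file all the way through first. If Mascot finds little despite obvious peak sets, check the tag and neutral-loss definitions.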